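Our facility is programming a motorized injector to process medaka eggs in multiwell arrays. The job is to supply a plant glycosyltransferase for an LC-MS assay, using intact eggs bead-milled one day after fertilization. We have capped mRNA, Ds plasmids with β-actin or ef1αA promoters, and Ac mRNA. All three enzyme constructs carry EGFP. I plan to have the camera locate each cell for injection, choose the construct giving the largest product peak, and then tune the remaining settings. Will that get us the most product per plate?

The usual approach is to choose a construct by cytoplasmic injection and optimize delivery afterward, but it fails here because the ranking depends on the site. Your three constructs will probably come out nearly level in the cell, so you could discard the best by chance. In yolk, ef1αA activity rises roughly 3.5-fold, whereas mRNA improves slightly and β-actin slips. Milling intact eggs recovers enzyme made outside the embryo, whichever injector or detector you use.

Make ef1αA in the yolk your default, and commission the system as follows.

1. Load a mix containing 10 ng/µL of the Ds plasmid and 100 ng/µL of Ac mRNA. Going up to 20 ng/µL plasmid only increases deaths.
2. Array the eggs at the one-cell stage. Yolk delivery needs no cell alignment, so simply set the tip to stop within the yolk and calibrate the pulse to 2–4 nL.
3. Schedule five eggs for every four you would otherwise inject. Even with the lower survival, expect around three times the activity per egg injected.
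4. Hold the plates at 28°C for one day. Activity drops with longer incubation.
5. Have the camera accept eggs whose fluorescence lies mainly in the yolk. Nearly all live eggs should qualify.
6. Mill the positives, yolk included, beginning with 40 eggs to 50 µL of buffer. Centrifuge, run the reaction on the supernatant, and subtract any product formed by uninjected extract.
7. Before fixing the program, run all three constructs at both sites. Support for this ranking is narrow, and your enzyme or strain may behave differently.
8. Score each combination as activity per positive egg × survival fraction × positive fraction, using peaks from the reaction's linear range. The camera's positive count alone will look good for all six.

Save the cell-finding routine for users who need transgenic lines or expression in the embryo itself.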